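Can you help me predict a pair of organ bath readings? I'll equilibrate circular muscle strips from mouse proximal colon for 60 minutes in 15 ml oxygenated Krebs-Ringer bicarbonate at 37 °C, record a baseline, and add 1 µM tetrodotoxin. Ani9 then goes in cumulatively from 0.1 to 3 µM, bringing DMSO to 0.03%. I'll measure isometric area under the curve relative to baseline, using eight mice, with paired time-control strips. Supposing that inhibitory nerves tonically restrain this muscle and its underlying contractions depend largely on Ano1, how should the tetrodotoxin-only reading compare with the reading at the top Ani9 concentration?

Colonic circular muscle can contract without nerve input. Interstitial cells of Cajal release calcium from internal stores, which opens Ano1 chloride channels and depolarises them. That depolarisation spreads through gap junctions to smooth muscle, opening L-type calcium channels and driving contraction. Inhibitory motor neurons hold this activity down, mainly through nitric oxide and purines.

Tetrodotoxin blocks nerve action potentials while sparing the interstitial cells and muscle. With tonic inhibition removed, contractions should become larger and often more frequent, sometimes on a raised tone. Ani9 then acts on the underlying drive by blocking Ano1. Its potency on the expressed channel is submicromolar, so although intact tissue generally needs more, 3 µM should produce substantial inhibition.

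One might wonder whether the DMSO accumulating with each addition contributes to that fall. It reaches only 0.03%, or 4.5 µl in your 15 ml bath. That is below the 0.1% routinely used as a vehicle, and appreciable relaxation generally takes concentrations nearer a percent. It is far too little to explain a large loss of contraction. Your paired time controls will also show how well the raised activity persists over the dosing period.

The tetrodotoxin-only reading should therefore be clearly the higher of the two, exceeding 100% of baseline. Area under the curve should then decline as Ani9 accumulates, with the 3 µM reading well below both the tetrodotoxin plateau and the matched time control. If the contractions depend largely on Ano1, it will probably reach or fall below the original baseline too, although that depends on how large the initial rise is and how complete the block becomes. Express the Ani9 effect against each strip's tetrodotoxin plateau as well, since that is the activity the drug is acting on.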